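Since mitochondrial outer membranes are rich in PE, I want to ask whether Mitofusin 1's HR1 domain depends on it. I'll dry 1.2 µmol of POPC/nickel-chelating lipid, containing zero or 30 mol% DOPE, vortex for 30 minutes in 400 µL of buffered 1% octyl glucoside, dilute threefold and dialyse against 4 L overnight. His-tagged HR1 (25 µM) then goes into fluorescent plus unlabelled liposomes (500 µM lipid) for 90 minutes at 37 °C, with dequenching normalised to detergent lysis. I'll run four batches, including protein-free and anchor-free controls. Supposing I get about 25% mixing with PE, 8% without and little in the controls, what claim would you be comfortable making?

Let's imagine that the conclusion proves wrong despite clean controls. Those controls show that mixing needs anchored HR1, but they cannot tell us whether the two lipid compositions formed comparable vesicles, so we work back to the preparation.

Could PE have produced smaller, more fusogenic liposomes? To explain a threefold difference, we would probably need a substantial shift towards highly curved vesicles, a few tens of nanometres across. We start with 3 mM lipid in about 34 mM octyl glucoside, which should be enough to solubilise it, and dilute to about 11 mM, below the critical micelle concentration. Both compositions close into vesicles by the same route, and DOPE's negative intrinsic curvature gives us no particular reason to expect much smaller ones. A modest size difference is plausible, but one large enough and in the right direction is unlikely. Light scattering would readily document this.

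Could leftover detergent sensitise the PE membranes? Dialysing 1.2 mL against 4 L leaves roughly 3 µM at equilibrium, and octyl glucoside dialyses readily. Even at thirty times that level, the membranes would hold only around one mole percent. Together with the quiet protein-free controls, that makes detergent a poor explanation.

The likeliest way to go wrong is in the wording. Dequenching reports lipid mixing, which includes hemifusion, so we would need inner-leaflet or contents mixing, with a leakage check, to claim complete fusion.

We can comfortably say that 30 mol% DOPE enhances lipid mixing by membrane-anchored Mitofusin 1 HR1 about threefold, from 8% to 25% at 90 minutes under these conditions. That fits PE's tendency to create packing defects and favour fusion stalks. If 8% is above the controls, PE is stimulatory without being essential. The result does not establish specific PE binding or a requirement in full-length mitofusin.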